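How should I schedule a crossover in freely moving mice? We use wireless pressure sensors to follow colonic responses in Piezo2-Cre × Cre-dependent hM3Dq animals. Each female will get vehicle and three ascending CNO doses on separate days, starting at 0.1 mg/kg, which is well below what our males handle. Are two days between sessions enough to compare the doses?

Best answer: Change the animals before scheduling anything. Even your starting dose can cause prolonged dyspnea in females of that cross, and typical male doses kill them. Going lower or intrathecal has produced no safe, effective option. Take Piezo2-Cre mice without the hM3Dq allele and inject Cre-dependent hM3Dq retrograde AAV into the colon wall, limiting activation to colonic afferents. Two months later, compare vehicle with 2 mg/kg intraperitoneal CNO, then verify ganglion labeling. Evidence is scant, so watch breathing and pilot your washout. Run males as positive controls, because correctly targeted females may not sensitize.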